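Extracting the outer scalp from neonatal MRI

In neonatal MRI, giving a surface-fitting tool T2 as well as T1 can worsen the outer scalp surface, as judged against tracings on T1. Supplying both in the belief that more data is harmless can more than double the 95th-percentile error while the mean rises by only a fraction of a millimetre. An extra input need not improve a fixed algorithm, and averages can hide large local errors.

The cause is unknown. Poorer scalp contrast on T2 may pull the fit off the edge. Alternatively, tracings on T1 may favour T1-only methods, because any mismatch between the images counts as error.

Extract the scalp by automatic thresholding of T1. Choose the threshold that maximises w0 × w1 × (m0 − m1)², where w is the fraction of voxels and m the mean intensity on each side of it. Compared with T1-only fitting, this can cut the worst error to about a third for a marginally higher mean, although that worst error still exceeds disagreement between human raters. Simply dropping T2 from the fitter can improve its mean and 95th percentile while barely changing its worst error.

For a workable head model, exclude scans whose scalp is cropped or distorted by motion or haematoma. Fill the thresholded boundary in three planes, then subtract the brain and cerebrospinal fluid mask. This leaves a merged skull and scalp layer without fontanels, a limitation that matters particularly for EEG.

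The T2 penalty and thresholding's advantage hold for FSL Betsurf on quality-screened images from one 3 T protocol, at 32 to 44 weeks postmenstrual age. The same ranking shouldn't be assumed for other tools or acquisitions, and thresholding could suffer from uneven intensity or bright objects touching the head. With similar neonatal data, run both thresholding and fitting on T1 alone and compare the outlines as a cheap precaution.

Before adding T2, confirm alignment and run all three methods on three or four scans spanning your ages. Where surfaces differ by over 1 mm, trace a few slices on both contrasts. Keep T2 only if it helps against both tracings. If the ranking follows the contrast traced, resolve possible reference bias or misalignment first.

T2 remains right for neonatal brain tissue segmentation. With similar tools and scans, fitting with both contrasts is adequate for rough display, and T1-only fitting is sound if only average scalp accuracy matters. If local accuracy matters on such scans, threshold the T1.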